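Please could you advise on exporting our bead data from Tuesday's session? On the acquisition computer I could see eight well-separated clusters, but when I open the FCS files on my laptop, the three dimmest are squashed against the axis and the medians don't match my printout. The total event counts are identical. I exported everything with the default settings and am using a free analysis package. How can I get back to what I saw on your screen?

Your files are very likely fine, and the laptop is just displaying them differently. Dim clusters get squashed on a linear axis, or on a log axis if they have values near or below zero. Changing the display alone shouldn't alter medians, though, so compensation or import scaling probably differs too.

- Set both coding channels to biexponential or logicle, and widen the region around zero until the clusters separate. Arcsinh also works, starting with a cofactor of about 150.
- Check that you're plotting the same parameters as the printout, since area and height give different values.
- Match the compensation. FCS files usually hold uncompensated values with the matrix stored separately, and free packages don't always apply it.
- Make sure statistics use untransformed values, and redraw the singlet and cluster gates, which normally don't travel with the file.

To check, compare one bright cluster with the printout. Its median should agree within a few percent. A constant ratio across clusters suggests scaling, whereas uneven differences suggest compensation or gating.

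If they still disagree, export again as linear FCS 3.0 or 3.1, because FCS 2.0 exports can rescale data and clip low values irreversibly. Save the compensation matrix and a CSV of the statistics at the same time. You shouldn't need to rerun any beads.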